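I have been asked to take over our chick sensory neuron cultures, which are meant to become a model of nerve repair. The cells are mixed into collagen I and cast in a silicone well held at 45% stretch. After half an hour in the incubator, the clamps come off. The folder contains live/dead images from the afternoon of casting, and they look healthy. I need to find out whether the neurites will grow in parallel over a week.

What concerns me is that the clamps come off a finished gel. In embryonic hippocampal neurons, releasing a 50% stretch after setting can kill most cells by day 3, even though they stain well at two hours. That evidence is qualitative and does not cover chick neurons, but it means these images cannot reassure me.

I will recast and unclamp after about five minutes at room temperature, as short fibrils appear. They seem able to rotate while their surroundings are fluid, whereas a completed network buckles and probably passes stress to the cells. I will use dopamine-coated wells so the collagen adheres, and 35% stretch, since alignment levels off near 30%. The 30 minutes at 37 °C will follow the release.

To check my own cells, I will compare live/dead staining and metabolic activity with unstretched gels on day 3. For orientation, I will average cos(2θ) at several depths, measuring each neurite's angle θ from the perpendicular to the stretch. One means perfect alignment and zero means no net alignment.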